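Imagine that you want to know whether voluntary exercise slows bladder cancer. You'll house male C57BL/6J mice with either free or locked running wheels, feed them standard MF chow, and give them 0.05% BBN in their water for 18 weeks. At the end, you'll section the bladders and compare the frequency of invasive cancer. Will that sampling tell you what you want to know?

Yes, it will. Some of you are thinking about the ureters, so let's recall when that matters. Give this dose to Japan SLC BALB/c females on MF chow, and most of their cancers arise in the renal pelvis or ureter. They lose a lot of weight and die early, in all likelihood because of those tumors. In that experiment you must section both upper tracts along with the bladder, or you'll call many mice cancer-free when they aren't.

Now look at who is in our cages. They are C57BL/6J males, and over this period their cancers arise in the bladder. They're exactly the animals you would choose for this question.

So you randomize the cages, keep the chow identical, and follow weight and water intake, since the water carries the dose. You necropsy any mouse that has to come off early. At week 18, you fix and section every bladder and have someone score invasion without knowing the group. Go ahead with bladder histology as planned.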